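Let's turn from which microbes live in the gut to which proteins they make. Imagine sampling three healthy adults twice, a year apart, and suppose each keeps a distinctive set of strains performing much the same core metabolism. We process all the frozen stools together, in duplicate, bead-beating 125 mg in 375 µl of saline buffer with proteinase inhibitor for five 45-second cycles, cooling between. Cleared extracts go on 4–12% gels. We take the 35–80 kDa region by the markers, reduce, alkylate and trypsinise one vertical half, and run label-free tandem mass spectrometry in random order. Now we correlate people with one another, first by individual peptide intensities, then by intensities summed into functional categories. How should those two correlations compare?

We should find that people correlate much more strongly by functional category than by individual peptide. Different strains carry different versions of the same enzyme, and one amino acid substitution is enough to make a different peptide. A peptide abundant in one person may thus be absent from another. When we sum by function, those versions fall into the same category, and the shared metabolism emerges.

Might extraction, gel cutting or instrument drift create the peptide differences? To mimic individuality, these errors would have to track the donor, yet we process everything together, cut by the same markers and randomise the runs. To hide it, they would have to rival the many-fold differences that distinct communities produce, whereas preparation scatter is typically a few tens of percent, as our duplicates let us verify. Summing smooths that scatter and tends to raise correlations in itself, which reinforces the ordering.

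So we expect each person's peptides to resemble their own a year later more than anyone else's, while all three people look much alike in function.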